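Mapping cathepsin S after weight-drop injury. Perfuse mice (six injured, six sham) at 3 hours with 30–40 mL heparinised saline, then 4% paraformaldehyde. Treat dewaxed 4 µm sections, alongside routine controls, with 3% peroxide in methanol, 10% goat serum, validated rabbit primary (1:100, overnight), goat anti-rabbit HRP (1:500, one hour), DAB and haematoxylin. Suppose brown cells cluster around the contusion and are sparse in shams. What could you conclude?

Peroxidase staining works best on fixed tissue with little blood and little stray immunoglobulin, so I need to ask whether bruised brain qualifies. Perfusion clears the vessels but leaves extravasated red cells, whose haem can oxidise DAB, and a few neutrophils may have arrived by three hours. Both would concentrate at the lesion. However, 3% peroxide in methanol normally quenches this activity well in 4 µm paraffin sections. To explain the pattern, substantial activity would have to survive in nucleated cells, since haematoxylin makes red cells easy to distinguish. I think that unlikely.

A contusion also admits plasma IgG, which damaged cells can take up. That would worry me with an anti-mouse secondary, but this one is anti-rabbit, diluted 1:500 and used after goat serum blocking. Cross-reaction should be weak, whereas it would need to produce distinct brown cells to mislead me. Routine controls should expose either artefact, with the primary-omitted section from injured brain being the informative one.

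With those controls clean and the primary validated, I would conclude that cathepsin S immunoreactive cells are increased around the contusion at three hours compared with shams. Microglia or macrophages are plausible sources, although identifying them needs co-labelling. The stain maps the protein, without establishing its enzymatic activity or distinguishing new synthesis from an accumulation of expressing cells.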